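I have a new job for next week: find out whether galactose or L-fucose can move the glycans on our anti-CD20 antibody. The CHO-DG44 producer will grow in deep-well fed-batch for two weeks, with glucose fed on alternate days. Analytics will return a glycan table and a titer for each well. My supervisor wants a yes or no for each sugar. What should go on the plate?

Most people would add a shot of each sugar and leave the glucose feed alone. I'll include that, but I can't base a no on it. Both sugars can look idle that way and still work when they take the place of much of the glucose. The reason is unknown, and labs get different results, so I need both regimens beside glucose-only controls, all replicated.

From day 4, I'll split each normal glucose dose S, by moles, into f × S of test sugar and (1 − f) × S of glucose. I'll halve f stepwise from 83.3% for galactose and 66.6% for fucose. I should track viability, osmolality and leftover glucose, and reduce f if glucose runs out.

For galactose, I'm looking for higher galactosylation. For fucose, I'm looking for lower afucosylation after subtracting high-mannose glycans, since those fall too. High fucose costs product, so titer counts.

I'll keep any shot that works. Failing that, I'll recommend the smallest useful fraction with acceptable titer. A sugar gets a no for these conditions only if both regimens fail.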